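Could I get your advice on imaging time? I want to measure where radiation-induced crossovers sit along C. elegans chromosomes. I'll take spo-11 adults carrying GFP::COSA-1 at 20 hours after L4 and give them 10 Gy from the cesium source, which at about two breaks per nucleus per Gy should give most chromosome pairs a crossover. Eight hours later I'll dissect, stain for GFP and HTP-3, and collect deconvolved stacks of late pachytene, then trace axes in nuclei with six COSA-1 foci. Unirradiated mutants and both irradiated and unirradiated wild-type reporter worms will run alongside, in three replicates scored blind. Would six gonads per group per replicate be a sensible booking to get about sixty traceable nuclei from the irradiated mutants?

Six gonads across three replicates gives you eighteen, so you need only three or four traceable nuclei from each. Twenty breaks spread randomly over six chromosome pairs is about 3.3 per pair, leaving roughly 4 percent of pairs unhit and about 80 percent of nuclei with a break on all six. Conversion to crossovers may be imperfect, but worms are efficient at securing one per pair when breaks are scarce. If each gonad offers twenty late pachytene nuclei, half have six foci and half of those can be traced, you would get ninety. The tracing fraction is my least certain figure, though a third would still reach sixty.

Your mutants differ from untreated wild type in radiation exposure as well as in the source of their breaks, but the irradiated wild type shows whether exposure itself shifts foci or alters axes. Unirradiated mutants will reveal any COSA-1 foci that arise without induced breaks, and occasional ones are unlikely to mimic a full set of six, one per axis. Selecting six-focus nuclei could favor those with more breaks, but at this dose you should be keeping a large share, so I expect little bias.

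Timing also differs, since the mutants receive their breaks in one pulse. Nuclei move about a row per hour, so those scored eight hours later were mostly in mid pachytene when irradiated. They could in principle have been too old to make crossovers, but spo-11 nuclei synapse normally and prolong their competent period when crossover precursors are missing. Your map will describe breaks delivered to already synapsed chromosomes, which fits your question.

Yes, book six gonads per group per replicate, seventy-two in all, and run the experiment as you have described it.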